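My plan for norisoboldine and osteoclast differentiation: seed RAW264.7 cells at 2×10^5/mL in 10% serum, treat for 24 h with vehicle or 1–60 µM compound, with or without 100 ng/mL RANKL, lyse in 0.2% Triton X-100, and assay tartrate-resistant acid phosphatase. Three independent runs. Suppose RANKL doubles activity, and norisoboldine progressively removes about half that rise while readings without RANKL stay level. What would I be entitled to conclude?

Your assay measures total enzyme activity per well, so the first alternative to consider is that norisoboldine simply leaves fewer cells. Removing half of a doubling means going from 2 to 1.5 times baseline, which would require losing roughly a quarter of the cells. General toxicity or growth arrest on that scale should also lower the readings without RANKL, provided they are comfortably above the reagent blank. Their staying level argues against it. Toxicity confined to RANKL-treated cells is possible but less likely, and a parallel cell count would check it.

Direct inhibition of the phosphatase or interference with the colour is also unlikely, because either should shift the unstimulated readings too.

You would be entitled to conclude that norisoboldine reduces RANKL-induced tartrate-resistant acid phosphatase activity in RAW264.7 cells in a concentration-dependent manner, by about half at the top of your range, without changing basal activity. That supports inhibition of early osteoclast differentiation. Because 24 hours precedes most cell fusion, a claim about mature osteoclast formation or bone resorption would need multinucleated cell counts at about four to five days or a resorption assay.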